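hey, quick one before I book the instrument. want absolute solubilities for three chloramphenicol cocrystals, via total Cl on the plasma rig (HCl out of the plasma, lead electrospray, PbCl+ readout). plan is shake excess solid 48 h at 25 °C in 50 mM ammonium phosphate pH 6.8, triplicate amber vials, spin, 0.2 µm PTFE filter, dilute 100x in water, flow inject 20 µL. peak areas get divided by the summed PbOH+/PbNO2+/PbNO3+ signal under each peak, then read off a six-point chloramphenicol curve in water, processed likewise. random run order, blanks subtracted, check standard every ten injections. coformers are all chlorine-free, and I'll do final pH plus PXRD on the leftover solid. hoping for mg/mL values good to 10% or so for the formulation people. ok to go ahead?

Let's follow one injection and see whether sample and standard behave alike. Chlorine-free coformers mean total chlorine tracks chloramphenicol, at two atoms per molecule in both. Degradation products would count too, but losses should be small over 48 hours at this pH in amber vials. Filter adsorption is unlikely to matter at mg/mL levels. Conversion to the parent drug would change what solubility means, but your PXRD will flag that.

The buffer needs more thought. We tend to treat plasma methods as indifferent to matrix because the plasma destroys molecules, but here ionization happens afterward, through gentle chemistry with lead ions. That relies on HCl meeting the same reagent population every time. Ammonium phosphate leaves no alkali metal behind, but its phosphorus survives, probably as phosphoric and related acids, which bind lead strongly. Flow injection delivers these at exactly the same moment as the HCl.

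After dilution we still have 0.5 mM phosphate. Taking a rough solubility of 3 mg/mL, we have about 0.2 mM chlorine, so the potential competitor outnumbers the analyte and is absent from the standards.

Could dividing by the reagent ions rescue us? It would if phosphate simply depleted them and PbCl+ fell in proportion. However, the three ions need not react equally with HCl, and phosphate could shift their balance or consume PbCl+ itself. Their sum may then undercorrect or overcorrect. Blank subtraction removes background without fixing a changed slope, and check standards in water would pass regardless. The carbon from the coformers worries me less, since it should mostly become oxides that barely compete for lead.

I think phosphate bias is a credible threat to your 10% target, though I cannot predict its size. Book the instrument with one change: prepare the curve, blanks and check standards in the same buffer diluted 100-fold, giving 0.5 mM ammonium phosphate throughout. With that match, I am reasonably confident in the values wherever PXRD shows intact cocrystal.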